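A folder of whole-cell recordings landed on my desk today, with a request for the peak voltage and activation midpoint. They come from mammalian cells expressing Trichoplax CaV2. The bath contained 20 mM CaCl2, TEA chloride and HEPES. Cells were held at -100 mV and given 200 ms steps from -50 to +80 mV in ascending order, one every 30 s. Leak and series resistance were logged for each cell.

I should first decide whether sweep order matters. With Ba2+ as the carrier, this channel loses current over successive pulses despite rests of up to 60 s, which warps an ascending curve. That situation calls for 50 ms at -200 mV just before each test step.

These cells were bathed in Ca2+, however, with no barium present. The channel's Ca2+ currents are stable at the 30 s spacing used, and the prepulse does not alter them. The ordinary protocol was appropriate, and I can analyze the files as they stand.

I will apply our normal leak and series resistance criteria, measure each leak-subtracted peak, and plot it against voltage. Then I will estimate the apparent reversal potential and calculate G = I/(V - Vrev), leaving out points close to reversal. A Boltzmann fit to each cell's normalized conductance will give its midpoint.

In this solution, I expect the largest current around +20 mV and half-activation around +5 mV. I will report the fitted values with their spread across cells.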